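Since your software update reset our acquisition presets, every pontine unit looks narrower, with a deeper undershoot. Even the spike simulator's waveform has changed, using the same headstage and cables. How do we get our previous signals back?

The reset has most likely raised the high-pass cutoff or switched on an extra spike filter. Removing low frequencies narrows a spike and deepens its undershoot, and the change in the simulator places the cause in the recording chain.

Save the current configuration, then open a recording from before the update and look in its header or accompanying settings file. Restore the high-pass and low-pass cutoffs, filter type and order, sampling rate, gain and reference. Check hardware and software filters separately, since two stages in series can produce this shape even when each looks reasonable. Also check whether you are now viewing or saving the spike-band stream where you previously used wideband.

If the old settings are lost, record the simulator with the passband wide open, then with the high-pass at 100, 300 and 600 Hz, keeping the low-pass fixed at around 6 to 8 kHz. Average about 100 spikes at each setting and overlay them on an old simulator trace. The one matching in width, undershoot and amplitude is your starting point. If the cutoffs agree but the undershoot remains, try a lower filter order and check for a switch from zero-phase to causal filtering, which exaggerates the trailing lobe.

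Should nothing match, send support an old and a new file with both version numbers, and ask for the previous installer so you can compare the versions directly.

Sessions recorded since the update are recoverable if you saved wideband data, which you can simply refilter. If only filtered spikes were saved, their times should still be usable, but don't pool their widths with earlier ones or classify pontine cells by your old duration cutoff.

Once the simulator matches, recheck detection thresholds and sorting templates. Export the preset somewhere outside the installation folder, along with a short simulator recording to compare against after future updates.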